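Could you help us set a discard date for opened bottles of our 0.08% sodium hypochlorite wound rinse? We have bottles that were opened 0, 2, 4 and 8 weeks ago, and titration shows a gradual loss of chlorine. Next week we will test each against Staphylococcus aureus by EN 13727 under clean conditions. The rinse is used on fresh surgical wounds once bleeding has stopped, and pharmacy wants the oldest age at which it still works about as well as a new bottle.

Change the organic load before deriving a date. Wound fluid contains protein fragments that probably consume chlorine faster than intact albumin does. Under clean conditions, an aged bottle could kill everything yet fail in exudate. The dirty load, with its erythrocytes, can make even fresh rinse look useless.

Suspend the bacteria in sterile broth containing 15 g/L casein peptone, 5 g/L soy peptone and 5 g/L sodium chloride, pH 7.2. Mix 1 mL with 1 mL of 3 g/L bovine serum albumin, wait two minutes, and add 8 mL of rinse. This leaves 2 g/L peptone and 0.3 g/L albumin, a much closer imitation of equally diluted acute exudate. Neutralize and count at 1, 5 and 15 minutes, running both standard loads alongside.

Decide beforehand how much loss of log reduction is acceptable, then take the oldest age that stays within that margin in the peptone load. Evidence for this recipe is thin, so confirm the chosen age against fresh rinse using pooled, sterile-filtered acute exudate in place of albumin, with bacteria in standard diluent.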